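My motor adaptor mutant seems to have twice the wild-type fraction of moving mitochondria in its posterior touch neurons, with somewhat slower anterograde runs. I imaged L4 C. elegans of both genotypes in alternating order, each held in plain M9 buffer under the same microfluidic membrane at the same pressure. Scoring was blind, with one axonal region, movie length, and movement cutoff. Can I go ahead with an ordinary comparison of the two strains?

Yes, you can. More movers with slower anterograde runs would be suspicious if only the mutants had received levamisole, because that paralytic can create the same pattern. Your animals were all in plain buffer under identical restraint, so that explanation does not apply. Calculate moving divided by total mitochondria for each worm, compare the strains with Welch's t-test, and give the difference with its confidence interval. Do the same separately for each worm's mean anterograde speed. You can report any supported differences as effects of genotype under these imaging conditions.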